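A worm biologist would naturally assume that a diet which lengthens life will show up in a standard logrank survival test. But at 25°C, diet mainly alters early deaths. The test accumulates evidence over all ages, so later deaths can dilute or cancel a real benefit.

An enzymologist might likewise assume that steady fluorescence means nothing is happening. However, an enzyme's change of shape can brighten a bound ATP analog while prompt release of the product dims it, which probably explains some missing steps. Both readouts combine parts that behave differently, and so drift toward "no effect".

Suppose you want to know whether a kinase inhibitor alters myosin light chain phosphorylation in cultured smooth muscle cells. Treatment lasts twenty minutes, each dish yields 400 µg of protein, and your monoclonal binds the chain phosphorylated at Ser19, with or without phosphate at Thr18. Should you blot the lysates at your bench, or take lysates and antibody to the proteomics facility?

The blot would give one number for two molecular states, letting a gain in one hide a loss in the other.

| Case | Combined readout | Real change | What offsets it |
|---|---|---|---|
| Worms | Logrank statistic | Fewer early deaths | Later deaths |
| Enzyme | Fluorescence | Shape change | Probably product release |
| Myosin | Band intensity | Less double form | Possibly more single form |

A chain that loses only its Thr18 phosphate still binds, so a working inhibitor could look inactive. Whether this drug causes that shift has to be measured. Worm records can be reanalysed by age, but a band's intensity cannot be split afterwards.

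Choose the facility, because a flat blot with this antibody would not prove the cells insensitive. Digest 100–200 µg with a protease that spares the epitope and keeps both sites together. Give every digest equal amounts of heavy standards for the single and double forms, then capture the peptides with your antibody overnight at 4°C. Measure each against its standard by mass spectrometry, correct for total light chain, and report the two treated-to-control ratios separately.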